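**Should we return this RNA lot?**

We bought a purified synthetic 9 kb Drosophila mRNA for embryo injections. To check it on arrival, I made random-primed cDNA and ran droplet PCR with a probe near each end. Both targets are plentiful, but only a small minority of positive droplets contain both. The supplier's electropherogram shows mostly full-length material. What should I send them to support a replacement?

Recheck it first. Random priming copies the two ends into different cDNAs, so even excellent RNA can look badly broken. Oligo(dT) is also unreliable at this length because the enzyme often stops early.

Try one-step RT-ddPCR, which encloses each RNA in a droplet before copying it. For two regions on purified synthetic RNA, this can approach electrophoresis even at your length.

Keep positive droplets below 20% and correct for unrelated ends landing together. Let a and b be the fractions of droplets negative for each probe, and n the fraction negative for both. Linked molecules per droplet equal ln[n/(ab)]. Divide by the average of −ln(a) and −ln(b) to estimate the intact fraction between your assays.

One-step can miss regions too, and its performance differs among labs for reasons still unknown. Check the probes on full-length DNA, then validate the workflow on similarly long RNA of known integrity. Ask for a replacement if the validated assay and fresh electrophoresis both show damage.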